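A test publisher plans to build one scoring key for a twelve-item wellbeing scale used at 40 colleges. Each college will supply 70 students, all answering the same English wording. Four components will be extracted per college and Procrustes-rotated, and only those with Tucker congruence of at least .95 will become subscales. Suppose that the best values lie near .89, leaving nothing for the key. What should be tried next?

Faulty translation, the usual suspect, is excluded because everyone reads the same wording. Consider instead how the evidence is produced: models are fitted one sample at a time and compared only afterwards. A model free to follow its sample follows the noise too, and later alignment may fail to separate common structure from local structure. Some disagreement appears even when the truth is identical.

In this case, every college's loadings carry the sampling error of just 70 students. Congruence is pulled downward, and the publisher risks rewriting sound items or abandoning a usable key.

Values near .89 are quite ordinary for exactly shared components, and even maximal congruence rotation often leaves them short of .95. The next step is therefore to reanalyse the same responses jointly. Standardize within colleges and fit common and cluster-specific simultaneous component models, requiring four, three, two, one and finally none of the components to have identical loadings everywhere. Retain the largest interpretable common set that sacrifices little explained variance. Inspect the adjacent models, since similar specific components can pass for common ones. Then rotate the common loadings apart from the specific ones, and draft the key from them.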